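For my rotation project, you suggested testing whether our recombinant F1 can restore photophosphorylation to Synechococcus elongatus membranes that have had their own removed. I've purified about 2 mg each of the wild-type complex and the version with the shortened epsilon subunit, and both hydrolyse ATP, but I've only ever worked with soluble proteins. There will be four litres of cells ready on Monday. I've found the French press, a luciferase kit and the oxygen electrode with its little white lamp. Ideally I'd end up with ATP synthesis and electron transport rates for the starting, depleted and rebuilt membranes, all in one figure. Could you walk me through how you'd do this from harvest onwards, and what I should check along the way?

I'd strip F1 with EDTA, but first spend one litre establishing that your starting membranes make ATP, usually the hardest part.

Harvest at 5,000 × g and resuspend in 30 mM Tricine pH 8, 0.5 M sucrose and 10 mM MgCl₂. Treat with lysozyme (2 mg/mL, one hour, 30 °C), then French press gently, starting around 5,000 psi. Working cold in dim light, clear at 5,000 × g and pellet at 100,000 × g for 30 minutes. Resuspend with a paintbrush, measure chlorophyll in methanol and reserve a third.

Wash the remainder without magnesium, incubate at 0.1 mg chlorophyll/mL in 2 mM Tricine with 1 mM EDTA for 15 minutes, and pellet. Repeat if over 20% of synthesis remains, keeping 2 M NaBr as a harsher fallback. Rebuild with 1 to 3 µg F1 per µg chlorophyll in 10 mM MgCl₂ for 30 minutes.

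Assay that day at 30 °C with 10 µg chlorophyll/mL, 1 mM ADP, 5 mM phosphate, 5 mM MgCl₂ and 1 mM ferricyanide. Record oxygen while quenching timed aliquots in acid, then neutralise for luciferase. Include dark and uncoupled controls, with 0.1 mM diadenosine pentaphosphate throughout to suppress adenylate kinase.

Check that your lamp saturates the depleted membranes by moving it closer. EDTA also removes phycobilisome antennae, so in weak light depleted and rebuilt membranes can run misleadingly slowly at equal chlorophyll. If the rate keeps rising, borrow a brighter lamp or add purified phycobilisomes to all three preparations until rates level off.

Plot both rates per chlorophyll in adjacent panels. Stripping should lower synthesis and accelerate electron transport, and rebuilding should partly reverse both.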